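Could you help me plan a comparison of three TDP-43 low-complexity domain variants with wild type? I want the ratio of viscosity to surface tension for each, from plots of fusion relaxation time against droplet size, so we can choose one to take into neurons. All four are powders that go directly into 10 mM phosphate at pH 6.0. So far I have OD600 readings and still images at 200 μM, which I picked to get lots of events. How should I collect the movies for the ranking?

Loading plenty of protein is customary, but here it can leave tiny, nonfusing droplets and no relaxation times to fit. Such samples may even look clearer despite being far above saturation.

Start wild type near 40 μM. That figure rests on one tagged construct, so screen each protein in twofold steps from its lowest droplet-forming concentration, matching final pH and age. Choose by size and the proportion of contacts that merge. Dilute stalled samples with the same buffer, which may enlarge droplets and increase cloudiness. Then film within each protein's fusion window, before thioflavin T fluorescence rises.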